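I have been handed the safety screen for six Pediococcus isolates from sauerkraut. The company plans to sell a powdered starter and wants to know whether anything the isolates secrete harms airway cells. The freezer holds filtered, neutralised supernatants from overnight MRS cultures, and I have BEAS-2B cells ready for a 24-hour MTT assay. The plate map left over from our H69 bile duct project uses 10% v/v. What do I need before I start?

Each reading will reflect both what the bacteria made and the broth they made it in. MRS alone can halve the BEAS-2B signal at roughly 3% in a day, whereas H69 needs about ten times more. The old plate map could therefore make all six isolates look harmful. Dividing by a 10% broth control would not save me, since I would be dividing by a nearly dead well.

So my first plate gets sterile, pH-matched MRS in twofold steps from 4% to 0.0625%, under my intended medium, density and timing. I will calculate viability as 100 × (treated − blank)/(untreated − blank) and cap the dose at the highest concentration leaving about 90%. That may be well under 1%. The guide figures come from one laboratory, so my plate decides.

Below the cap, I will divide each isolate's viability by that of equally diluted broth and plot both curves. Overlap will mean I have shown no added toxicity. Any comparison with H69 will need new wells at a dose both lines tolerate.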